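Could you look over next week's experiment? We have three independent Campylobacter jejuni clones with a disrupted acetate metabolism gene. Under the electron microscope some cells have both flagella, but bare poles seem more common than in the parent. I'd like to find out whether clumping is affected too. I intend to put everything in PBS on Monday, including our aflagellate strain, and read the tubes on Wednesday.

PBS is the standard choice, but it can make partly flagellated clones like yours look normal. Plain broth can do the same, and by Wednesday any lag may have vanished.

Build the experiment around Mueller-Hinton broth with 0.002% Tween-20 instead.

On Monday, harvest overnight Mueller-Hinton plates into broth. For every strain, fill three glass tubes with 5 mL at OD600 1.0, including 10 µL of 1% Tween-20. Measure the uppermost 1 mL at once, then leave the rack motionless in room air. Run PBS and plain broth in parallel, as there is little evidence on how widely the detergent helps.

On Tuesday, at 24 hours, measure the uppermost 1 mL again. Your primary result is 100 × (Monday OD − Tuesday OD) / Monday OD. Partly defective clones should fall between the parent and the aflagellate strain.

On Wednesday, sample once more to see whether they catch up.

If Tuesday was already too late, add separate tubes for earlier readings. Repeat under fixed conditions, report all three media, and confirm any defect by complementation.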